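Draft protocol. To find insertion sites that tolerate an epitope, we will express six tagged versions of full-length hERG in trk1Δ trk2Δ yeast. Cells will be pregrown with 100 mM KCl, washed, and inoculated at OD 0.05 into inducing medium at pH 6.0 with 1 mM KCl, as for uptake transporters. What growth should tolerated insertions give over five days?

Comments. The draft lets a single inherited substrate level decide what counts as active. Anything with a higher requirement then reads as absent, however intact it is. Hydrogenase gels show this: a major active complex can go unstained under dilute hydrogen, probably because it needs more gas than other forms.

Here even harmless insertions may give no growth, and all six sites would be rejected. hERG can rescue at roughly 5–10 mM KCl while doing nothing at 1 mM. Not every laboratory gets the same result, so establish it first:

1. Grow untagged hERG and empty vector in your assay medium at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM.
2. Find the largest reproducible growth-rate difference, just below where empty vector begins to grow.
3. Test the insertions there beside both controls, and confirm that all grow similarly at 100 mM.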